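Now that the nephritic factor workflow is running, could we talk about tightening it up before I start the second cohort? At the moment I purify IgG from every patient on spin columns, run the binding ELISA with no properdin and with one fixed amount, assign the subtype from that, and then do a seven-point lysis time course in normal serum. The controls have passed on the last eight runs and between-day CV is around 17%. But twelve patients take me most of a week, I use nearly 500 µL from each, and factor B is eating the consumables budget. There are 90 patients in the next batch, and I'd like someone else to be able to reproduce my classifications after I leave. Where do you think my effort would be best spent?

Put your effort into assigning subtype by function. Properdin-inhibited NeFs can look negative in normal serum, yet stay ELISA-positive with added properdin and pass as independent. A falling OD won't separate them, since both types lose binding.

- Run lysis with and without properdin blockade, reading later when blocked. Dependent NeFs stabilize only with properdin, independent ones either way, and inhibited ones only without.
- Retest about twelve existing samples first, including borderlines and lysis negatives. Support the calls by titrating ELISA properdin (zero, 0.5 to 4 µg/mL and higher) against functionally typed references, since there are no validated thresholds.
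- Fix written cutoffs for each condition with an indeterminate zone, since a 17% CV gives roughly 24% on a ratio of independent measurements. Have a colleague repeat the classifications blind.
- Reanalyze your curves using three time points per condition. If the calls hold, reserve seven for ambiguous samples.
- Screen serum, then confirm with IgG purified from 100 to 150 µL in 96-well protein G plates.
- Titrate factor B down, or try half-area plates, checking that weak positives survive.

Before starting, aliquot enough weak and strong controls for all 90 patients and your successor.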